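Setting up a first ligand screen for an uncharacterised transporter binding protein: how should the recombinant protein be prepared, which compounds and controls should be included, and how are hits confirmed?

I'd screen by thermal shift, using protein stripped of any ligand carried over from E. coli, which can hide a true hit.

1. Express it His-tagged without its signal peptide or lipid anchor. Wash on nickel resin with 6 M urea, refold gradually, and gel filter into HEPES/NaCl. Keep some untreated for comparison. If refolding fails, dialyse native protein against about four changes of well stirred buffer, since released ligand rebinds.
2. Choose compounds from neighbouring genes and homologues, then add sugars, amino acids, peptides, organic acids and metals. Test at 1 mM (metals 0.1 mM), pH matched, with 5 µM protein and 5x SYPRO Orange.
3. Include protein alone, matched solvent, compounds without protein, and a known protein and ligand pair.
4. Retest shifts above about 2 °C for dose dependence, then confirm by ITC, or tryptophan fluorescence if protein is scarce. ITC stoichiometry well below one suggests leftover ligand or inactive protein.

If nothing hits, strip further and repeat the same panel before widening it, and try LC-MS on an extract of untreated protein.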